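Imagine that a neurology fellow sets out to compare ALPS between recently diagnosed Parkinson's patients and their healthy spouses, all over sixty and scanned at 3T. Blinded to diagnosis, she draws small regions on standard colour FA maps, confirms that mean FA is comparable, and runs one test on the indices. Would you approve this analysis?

I would ask for a second placement. Her approach yields values about 0.1 higher than regions avoiding λ2/λ3 (middle over smallest eigenvalue) above 1.8, and comparable FA will not reveal this. Concealed left–right crossings may be the reason. She should black out those voxels on copied maps, redraw around them, and count them in each group's original regions. Unless they are nearly absent, she should report both comparisons, as the group difference can shrink. The masked comparison should remain a sensitivity analysis until multi-fibre modelling shows left–right fibres concentrated in those voxels.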